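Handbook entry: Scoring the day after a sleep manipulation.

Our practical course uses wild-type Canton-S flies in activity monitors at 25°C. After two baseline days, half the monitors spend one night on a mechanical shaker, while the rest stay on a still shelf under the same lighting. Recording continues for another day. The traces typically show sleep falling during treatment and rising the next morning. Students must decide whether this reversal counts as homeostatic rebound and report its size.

Use the standard rebound calculation. Opposite phases need extra care when they follow activation of a Gal4 driver, because brain cells may cause one and ventral nerve cord cells the other. That calls for a repeat with tsh-Gal80. These flies are wild type and were kept awake by shaking, so there is no driver expression to subtract.

1. Score sleep as at least five minutes of inactivity, and exclude dead flies, which would otherwise look asleep.
2. Confirm that shaking removed most of the night's sleep, because a rebound presupposes a loss.
3. For each fly, subtract baseline sleep from recovery sleep over the same clock hours. This allows for individual differences and the daily rhythm.
4. Subtract the mean change in undisturbed flies from the mean change in shaken flies, which removes drift shared by both groups.
5. Check the flies' activity while awake, since injury can resemble extra sleep.

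Report a reliable excess in healthy flies as homeostatic rebound, in minutes with a confidence interval.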